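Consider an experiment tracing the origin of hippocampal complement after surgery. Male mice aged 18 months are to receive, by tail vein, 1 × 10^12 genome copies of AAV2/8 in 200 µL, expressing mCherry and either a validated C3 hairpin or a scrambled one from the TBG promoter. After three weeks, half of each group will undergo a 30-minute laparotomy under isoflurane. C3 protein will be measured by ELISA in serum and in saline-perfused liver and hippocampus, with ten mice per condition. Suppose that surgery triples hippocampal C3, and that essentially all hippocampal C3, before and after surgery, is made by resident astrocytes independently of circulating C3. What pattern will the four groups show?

AAV8 capsids delivered through the tail vein transduce mouse liver very efficiently, and the TBG promoter restricts expression largely to hepatocytes. Three weeks is enough for the hairpin to be expressed and for existing C3 protein to turn over. Because hepatocytes supply most circulating C3, silencing it there lowers both liver and serum levels. Little vector enters the brain, and the promoter is essentially inactive in astrocytes, so their C3 production is left intact.

Blood trapped in the tissue deserves a moment's thought, since C3 is far more concentrated in serum than in brain. If enough remained, lowering serum C3 would appear to lower hippocampal C3 too. Here, however, saline perfusion removes most of that blood, and the small remainder should not obscure a threefold change in locally made protein.

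The scrambled mice without surgery set the baseline in all three samples. Scrambled mice given a laparotomy will have about three times as much hippocampal C3, and their liver and serum levels may also rise, because C3 is an acute-phase protein. The size of that peripheral rise depends on when they are sampled.

Mice given the C3 hairpin without surgery will have markedly reduced liver and serum C3, but normal hippocampal C3. After surgery, hairpin-treated mice will still have much less liver and serum C3 than their scrambled counterparts, yet their hippocampal C3 will triple just the same.

Relative hippocampal values will therefore be about 1 for scrambled controls, 3 for scrambled with surgery, 1 for knockdown controls and 3 for knockdown with surgery. The fall in serum C3 confirms that the knockdown worked, while the preserved hippocampal rise is what we expect from a source independent of the liver.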